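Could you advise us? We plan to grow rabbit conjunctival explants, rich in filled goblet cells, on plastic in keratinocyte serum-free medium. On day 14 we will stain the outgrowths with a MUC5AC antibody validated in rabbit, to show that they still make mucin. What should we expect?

Cross-reactivity is the usual worry, but your antibody's validation covers that. My concern is that you are inferring an activity from contents. Contents depend on loss as well as supply. Yeast with active self-digestion can look inactive, probably because division dilutes the reporter enzyme. Conversely, slow loss makes idle cells look busy.

Your cells start full, so expect some staining even if synthesis stops. Human outgrowths under these conditions still stain and secrete when MUC5AC mRNA is undetectable and full-size protein is almost gone, possibly from leftover stores. In rabbit, that is only a suspicion.

To settle it, freeze RNA and protein from each animal's fresh epithelium, then harvest outgrowths without the explants on days 7 and 14. Follow MUC5AC mRNA, the high-molecular-weight smear on a blot, and mucin in lysate and medium separately. Claim continuing production only if all four hold up through the second week, and report the loss since day 0.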